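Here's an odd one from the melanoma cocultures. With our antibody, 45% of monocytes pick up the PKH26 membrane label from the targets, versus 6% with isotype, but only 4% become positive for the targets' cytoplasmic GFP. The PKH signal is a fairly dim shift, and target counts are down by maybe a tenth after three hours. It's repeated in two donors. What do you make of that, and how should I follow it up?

This looks like antibody-dependent trogocytosis. Monocytes are nibbling membrane, which explains the dim PKH26 signal, scarce GFP and largely surviving targets. Whole-cell phagocytosis is probably minor, although acid quenching of GFP can hide some. Uptake of antibody-coated debris is the other possibility.

Repeat with targets carrying an acid-stable cytoplasmic label such as CellTrace Far Red, and image at 30 minutes and three hours. Membrane specks without cytoplasm support trogocytosis, while large double-labeled inclusions indicate engulfment. Supernatant from labeled targets, plus antibody, will test for debris transfer.

Check surviving targets for antigen loss with a noncompeting antibody, and count them at 24 and 48 hours, since a 10% drop could be noise. If you need whole-cell uptake, try macrophages differentiated for a week in M-CSF, since melanoma cells may be too large for monocytes to enclose. That varies between systems, so image both effectors side by side.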